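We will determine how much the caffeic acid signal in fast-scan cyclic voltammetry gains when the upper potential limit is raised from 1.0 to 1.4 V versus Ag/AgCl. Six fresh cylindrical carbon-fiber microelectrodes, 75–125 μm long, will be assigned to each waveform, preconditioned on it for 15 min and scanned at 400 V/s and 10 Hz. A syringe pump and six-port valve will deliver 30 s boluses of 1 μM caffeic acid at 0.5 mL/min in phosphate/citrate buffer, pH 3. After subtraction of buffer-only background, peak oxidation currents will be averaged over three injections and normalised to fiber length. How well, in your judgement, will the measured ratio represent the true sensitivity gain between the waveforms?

Using fresh electrodes for each waveform is appropriate, because scanning to 1.4 V changes the carbon surface in ways that would carry over into later measurements at 1.0 V. Preconditioning establishes the relevant surface for each group, and normalising to length removes most of the area difference between cylinders of the same diameter.

The flow of 0.5 mL/min is slower than the roughly 2 mL/min often used in flow cells, which raises the question of whether delivery could limit the peaks. To distort the ratio, it would have to leave one group appreciably further from its full response than the other. Each bolus supplies 250 μL over 30 s, ample to flush the small volume around a fiber in a typical cell, and allows 300 scans for an adsorption response that usually settles within seconds. Slower flow will round the leading edge but should have little effect on the plateau. During each sweep, the diffusion layer is only a few micrometres thick and is barely affected by flow. Both groups also share the same pump and plumbing, and a 1 μM signal should stand well above baseline noise.

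The ratio of mean length-normalised currents should therefore represent the true sensitivity gain well for 1 μM caffeic acid at pH 3. Report the 1.4 V to 1.0 V ratio with a confidence interval based on the six electrodes per group.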